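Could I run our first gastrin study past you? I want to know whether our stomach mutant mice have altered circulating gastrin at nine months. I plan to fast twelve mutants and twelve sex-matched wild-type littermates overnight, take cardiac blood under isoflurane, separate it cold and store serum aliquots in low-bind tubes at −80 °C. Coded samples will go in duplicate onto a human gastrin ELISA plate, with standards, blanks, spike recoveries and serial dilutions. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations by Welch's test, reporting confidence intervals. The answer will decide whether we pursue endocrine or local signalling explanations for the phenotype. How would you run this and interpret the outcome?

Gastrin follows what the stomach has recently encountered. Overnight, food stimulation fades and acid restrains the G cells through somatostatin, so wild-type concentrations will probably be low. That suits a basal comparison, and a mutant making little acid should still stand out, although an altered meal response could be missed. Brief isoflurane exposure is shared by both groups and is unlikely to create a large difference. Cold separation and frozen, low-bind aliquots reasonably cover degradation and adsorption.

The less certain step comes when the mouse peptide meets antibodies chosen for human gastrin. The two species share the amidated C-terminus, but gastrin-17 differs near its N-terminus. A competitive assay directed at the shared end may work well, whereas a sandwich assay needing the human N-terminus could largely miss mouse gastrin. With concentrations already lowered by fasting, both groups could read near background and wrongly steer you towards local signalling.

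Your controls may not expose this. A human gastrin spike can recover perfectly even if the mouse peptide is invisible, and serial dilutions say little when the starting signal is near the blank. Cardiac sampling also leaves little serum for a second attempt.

What would show that this kit can see a real rise in a mouse? Synthetic mouse gastrin would be a better spike, but it tests one added form, whereas serum holds several forms along with anything else the antibodies bind. If background supplies much of the unspiked signal, it could dilute neatly and still flatten a true difference. Since a null would turn you away from endocrine work, the kit needs to detect an elevation that you already know is there.

I would add one validation before bleeding the cohort. Obtain sera from about four mice with established hypergastrinaemia, such as mutants unable to secrete acid, and four matched normal controls, fasted and handled like yours. Require clear separation of roughly the expected size, and dilute the high sera towards the normal range to confirm that a doubling remains visible. If the difference is absent or strongly compressed, switch to a radioimmunoassay shown to detect raised mouse gastrin, however good the standards and spikes look.

Once the assay passes, proceed as planned. A clear difference would justify endocrine follow-up, while a narrow interval around a ratio of one would argue against altered fasting gastrin. Without those controls, a null is uninformative.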